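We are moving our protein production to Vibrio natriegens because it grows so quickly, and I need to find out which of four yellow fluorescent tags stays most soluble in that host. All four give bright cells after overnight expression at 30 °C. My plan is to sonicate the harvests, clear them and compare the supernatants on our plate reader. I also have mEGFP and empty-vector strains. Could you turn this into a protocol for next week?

The main change I would make is to rank the tags by mild detergent extraction, without sonication. A tag can fold, fluoresce and still aggregate. Sonication can carry that material into the supernatant, probably as fragments too small to spin down, so all four might appear equally good.

This recommendation comes from practitioners using B-PER on E. coli rather than from a published comparison. Results vary among labs, so you will need to validate it in your host.

1. Grow replicate cultures of the tags and both controls, adding a known aggregator if possible. Keep temperature, maturation time and freezing history the same. Split each harvest and weigh the pellets.
2. To one half, add 4 mL of B-PER per gram of wet cells. Vortex gently until smooth, avoiding bubbles.
3. Rock for 15 minutes at room temperature. If any lysate is too viscous, give every sample nuclease.
4. Set aside some unspun lysate. Centrifuge the remainder at more than 20,000 × g for 10 minutes.
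5. Remove the supernatant, and resuspend the pellet in a matching volume of B-PER.
6. Read supernatant (S) and pellet (P) fluorescence, diluting into the linear range and subtracting the empty-vector signal. Confirm that S + P roughly equals the unspun sample.
7. Examine mEGFP first. Intact cells also make a bright pellet, so if it extracts poorly, repeat with a freeze-thaw cycle for every strain.
8. Rank by S/(S + P), calling differences within replicate variation ties. Run both fractions on SDS-PAGE to catch nonfluorescent, misfolded protein.
9. For validation, sonicate the other halves and fractionate them identically. If mEGFP comes out fully either way, suspect aggregation in any tag that comes out well only after sonication.

Even gently extracted protein can contain large aggregates, so examine your favorites by size-exclusion chromatography, ideally with light scattering. Any tag later destined for mammalian cells also needs the organized smooth endoplasmic reticulum assay and test fusions.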